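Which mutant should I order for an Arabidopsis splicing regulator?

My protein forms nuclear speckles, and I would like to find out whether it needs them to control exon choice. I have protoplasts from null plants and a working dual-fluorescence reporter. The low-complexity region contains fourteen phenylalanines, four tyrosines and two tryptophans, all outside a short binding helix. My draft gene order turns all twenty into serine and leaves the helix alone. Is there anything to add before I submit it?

Best answer: Split that order by residue type. Make your lead construct the fourteen phenylalanines changed to serine, and order separate tyrosine and tryptophan variants. Combine changes only if the lead construct still condenses.

Changing all twenty tilts the test toward "speckles are required", since you also erase anything else those residues do. TDP43 illustrates the danger. Its exon skipping relies on two tryptophans beside the conserved helix, so preserving the helix is not enough, yet it can condense without them. With just phenylalanines swapped for serine, it stops condensing and still splices well. That knowledge comes from one cultured cell line, and your plant protein may divide the jobs differently.

Image the variants at equal nuclear concentrations, and confirm using purified full-length protein with and without RNA. For activity, take skipping fluorescence over constitutive fluorescence per protoplast and compare at equal protein abundance. Calibrate with wild type and deletions of the low-complexity and RNA-binding regions. Then examine native transcripts in stable lines.

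A soluble variant that works argues that visible condensates are dispensable, although submicroscopic assemblies remain possible.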